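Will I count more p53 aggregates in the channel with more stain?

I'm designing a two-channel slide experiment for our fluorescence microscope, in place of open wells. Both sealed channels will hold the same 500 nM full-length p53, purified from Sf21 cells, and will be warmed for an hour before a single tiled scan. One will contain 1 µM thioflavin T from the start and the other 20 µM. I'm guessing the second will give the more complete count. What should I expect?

Expect to detect less aggregation in the 20 µM channel. That is what 10 or 20 µM ThT does with dilute, insect-derived full-length p53, whereas 1 µM shows individual aggregates and leaves their formation essentially unchanged. Scanning only once doesn't get around it, since the dye is there during both assembly and reading.

It's possible that the dye gets in the way of growth, and also possible that it obscures aggregates through background or quenching. To investigate on your slide, add a channel with the same solvent and no dye. After the hour, scan the two dyed channels. Flush all three in the same way, fill them with 1 µM ThT, and rescan the glass-bound particles without delay.

The added channel must now show distinct aggregates to be a valid comparison. If the 20 µM channel still has fewer, that favors inhibition. If its initially poor count now matches, that favors an optical artifact. The 1 µM channel should be readable in the first scan and match in the second.

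For the counts you intend to report, load 1 µM.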